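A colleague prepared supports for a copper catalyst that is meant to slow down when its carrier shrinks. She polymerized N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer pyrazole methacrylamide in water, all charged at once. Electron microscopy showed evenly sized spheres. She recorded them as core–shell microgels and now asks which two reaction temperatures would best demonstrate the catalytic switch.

The short spacer, combined with a 15 mol% batch feed, is the warning sign. This fast, hydrophobic comonomer can form tidy spheres containing virtually no VCL, leaving nothing to switch. Before choosing temperatures, she should examine dialyzed, dried particles by proton NMR and compare hydrodynamic sizes in water at 20 and 50 °C. Absent poly(VCL) signals and constant size mean remaking the support. A long-spacer methacrylate is the better choice. Adding her present monomer three minutes after initiation only reduces enrichment, so composition would need rechecking.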